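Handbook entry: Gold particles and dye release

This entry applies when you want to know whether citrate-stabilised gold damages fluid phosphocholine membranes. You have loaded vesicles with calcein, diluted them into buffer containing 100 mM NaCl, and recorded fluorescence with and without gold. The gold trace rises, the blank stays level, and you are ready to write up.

1. Repeat both traces with sucrose replacing NaCl, keeping osmolarity, buffer, pH, vesicle batch and particle-to-lipid ratio constant. Gold can release dye in saline yet bind and bend membranes with negligible leakage in low salt.
2. Compare each gold trace with its own blank. A level saline blank shows only that salt alone is harmless, and cannot expose salt and gold acting together.
3. Report salt-dependent leakage if release occurs only in NaCl, because gold alone was insufficient. If both media show release, report that added salt is unnecessary.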